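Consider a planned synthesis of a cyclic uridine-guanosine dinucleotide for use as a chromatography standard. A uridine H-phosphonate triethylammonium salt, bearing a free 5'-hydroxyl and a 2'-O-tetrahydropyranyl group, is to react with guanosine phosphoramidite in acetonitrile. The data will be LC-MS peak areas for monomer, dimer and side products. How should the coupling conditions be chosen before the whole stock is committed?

A dimer peak arises when dissolved alcohol meets activated amidite before water destroys that amidite. Its area therefore reflects the state of the H-phosphonate as well as the activator, so screening activators alone can miss what matters.

Detritylated 7-iodo-7-deazaadenosine H-phosphonate shows this. Its triethylammonium salt couples poorly despite extra pyridinium trifluoroacetate or ethylthiotetrazole, yet after dichloroacetic acid, pyridine and drying, it dissolves better and couples unaided. Although unproven for uridine, so cheap a step would be the default here if tetrahydropyranyl groups were not acid-labile. It follows that you must measure deprotection alongside conversion.

Stir a few milligrams in dichloromethane (12 mL/mmol) with 10 equivalents of water and about 9 of dichloroacetic acid (6% solution) for 10 minutes. Add about 18 equivalents of pyridine, evaporate, and co-evaporate three times from anhydrous acetonitrile. Dry an untreated portion equally well. Couple each at about 0.1 M with 1.3 equivalents of amidite for 10 minutes, giving only the untreated portion your usual activator, then oxidize and analyze.

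If treatment improves conversion and spares the protecting group, adopt it. If the untreated salt couples cleanly, or the acid strips the group, work with untreated salt.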